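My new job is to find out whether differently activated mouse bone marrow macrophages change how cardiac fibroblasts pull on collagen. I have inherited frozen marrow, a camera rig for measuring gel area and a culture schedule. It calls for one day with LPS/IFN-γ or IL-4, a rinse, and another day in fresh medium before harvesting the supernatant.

That rinse bothers me. It clears the activators, but any early M1 cytokine surge goes too, so my groups could look falsely alike. I cannot assume marrow cells keep THP-1 timing, so I'll measure secretions from both days. If the distinguishing cytokines drop away, I'll copy each first-day profile using recombinant mouse proteins, without activators. Then I'll restore the activators to a portion and check that it compacts gels as the real first-day supernatant does, keeping serum equal. Only after they agree will I compare the activator-free copies.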